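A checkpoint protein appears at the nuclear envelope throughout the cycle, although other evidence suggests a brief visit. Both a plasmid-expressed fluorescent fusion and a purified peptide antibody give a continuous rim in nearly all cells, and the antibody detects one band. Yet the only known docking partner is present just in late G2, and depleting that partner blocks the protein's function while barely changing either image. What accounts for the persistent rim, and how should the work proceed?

My best bet is that the two images mislead for different reasons: the fusion is overexpressed and binds weak envelope sites, while the antibody recognises something else there. Both errors would make a brief visit look permanent, so their agreement validates neither. A rim that persists both before the partner appears and after its depletion is probably not the functional pool. One band doesn't establish specificity, since it can hide a second protein of similar size, and fixed cells expose different epitopes.

There are two other possibilities. The protein may really sit at the envelope through a second anchor, with the partner activating it or recruiting a small extra pool in late G2. Less likely, residual partner could support binding but not function, although that would not explain the rim in G1.

I'd proceed in this order:

- Deplete the checkpoint protein itself, then stain and blot after 48 to 72 hours, using two siRNAs or an acute knockout. If the band goes and the rim stays, the staining is probably off-target. If both stay, verify depletion independently before blaming the antibody. If both go, take the resident pool seriously. Mixing control and depleted cells on one coverslip, with one population marked, makes the comparison much easier.
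- Meanwhile, plot the fusion's rim-to-nucleoplasm ratio against expression level. A rim restricted to late G2 in the dimmest cells points to overexpression, although even dim transfectants may exceed native levels.
- Tag the endogenous gene with mNeonGreen and confirm that the checkpoint still works. If it's too dim, use tandem mNeonGreen rather than raising expression. Image every three to five minutes through mitosis with a PCNA marker, faster if the visit is very brief, aligning cells on envelope breakdown. If knock-in fails, use an inducible, siRNA-resistant fusion titrated to native levels.
- Repeat the movies after partner depletion, confirming its loss. A brief rim that disappears would establish partner-dependent recruitment. Describe stages without a rim as "not detectable", since a faint pool could be missed.

If the endogenous tag also gives a constant rim, compare FRAP in G1 and late G2, with and without partner, to look for a hidden pool with different turnover. Proximity labelling could then identify the second anchor. Until then, don't use either existing reagent to claim timing, and skip peptide competition, which blocks cross-reactive binding too.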